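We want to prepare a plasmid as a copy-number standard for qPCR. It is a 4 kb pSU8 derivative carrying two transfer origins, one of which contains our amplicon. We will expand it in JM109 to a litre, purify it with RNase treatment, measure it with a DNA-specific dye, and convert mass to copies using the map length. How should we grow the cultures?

Most people would worry about RNA inflating the concentration, but your RNase and selective dye deal with that.

I would look at the many generations spent carrying a potentially troublesome construct. Whenever cells multiply under a load, rare ones that manage it better can become the majority. When yeast chromosomes are deliberately shuffled with a recombinase, for instance, most selected colonies can be unshuffled, probably because escaping the damage helps them survive.

Your possible load is the pair of transfer origins, and the likely winners carry a longer plasmid. Each nanogram would then contain fewer copies than you calculate, so you would overestimate your unknowns, by about a third if 4 kb became 5.3 kb throughout.

That size comes from a known behaviour of this vector family. Chloramphenicol at an ordinary 25–40 µg/ml can select plasmids with IS10, which has been reported in JM109, lodged just upstream of cat. It probably improves resistance, and adds 1.3 kb without disturbing the insert.

Transform afresh and use about 10 µg/ml in all plates and broth, after checking that this suppresses plain JM109. Scale up with as few transfers as possible. Then cut the insert out of the final preparation with enzymes that spare IS10, and use the map length only if both fragments match it, with no larger backbone band.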